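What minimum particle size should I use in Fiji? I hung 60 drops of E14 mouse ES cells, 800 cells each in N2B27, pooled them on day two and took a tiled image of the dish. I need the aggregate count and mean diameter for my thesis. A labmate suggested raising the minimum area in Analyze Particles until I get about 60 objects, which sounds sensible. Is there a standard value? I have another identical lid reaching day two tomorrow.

Please don't tune it to 60. Your labmate's rule suits drops containing serum and LIF, but in N2B27 those 800 cells generally end up in several unequal aggregates. Forcing the count would keep only the biggest, giving you too few objects, too high a mean and too narrow a spread.

Use tomorrow's lid to choose the value. Before pooling, image roughly ten drops and work out the average number of aggregates in each. Set the minimum area so that the smallest real aggregates pass while loose cells and debris fail. Check that your tiled image resolves objects that small.

Your dish should contain about 60 × that average × the fraction you recover. If Fiji finds far fewer, look at the cutoff, pipetting losses and fusion. Put the per-drop counts and the entire diameter histogram in your thesis.

There is little quantitative evidence on how many form, so trust your own images. If you later need one aggregate per culture, switch to non-adherent round-bottomed wells.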